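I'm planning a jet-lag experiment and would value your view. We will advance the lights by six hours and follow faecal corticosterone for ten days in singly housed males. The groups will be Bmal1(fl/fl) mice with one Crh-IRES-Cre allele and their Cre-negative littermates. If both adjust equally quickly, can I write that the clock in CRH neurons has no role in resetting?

You would be excluding a role for a whole population on the assumption that your method reached all of it. Methods often miss a subset, and that subset may be enough to do the job. Cortical tracing shows how badly exclusion can go: small injections fail to label the earliest-born neurons, and treating "unlabelled" as a cell class can invert the apparent order of development.

In your mice, the overlooked subset would be CRH neurons that still make BMAL1. They could pull the mutants towards the controls, so equal adjustment wouldn't justify your sentence.

With one copy of Crh-IRES-Cre, paraventricular CRH neurons can retain BMAL1 and corticosterone can cycle normally, presumably because recombination is incomplete. This may not hold in every colony, as labs have had differing results. Intercross your floxed Cre carriers, genotype both Crh alleles, and compare CRH and BMAL1 co-staining in one-copy and two-copy offspring. Look for loss in CRH neurons, with staining preserved in their neighbours. If that takes two copies, run the shift in Crh(Cre/Cre); Bmal1(fl/fl) mice, and include Crh(Cre/Cre); Bmal1(+/+) controls to separate the deletion from the doubled insertion.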